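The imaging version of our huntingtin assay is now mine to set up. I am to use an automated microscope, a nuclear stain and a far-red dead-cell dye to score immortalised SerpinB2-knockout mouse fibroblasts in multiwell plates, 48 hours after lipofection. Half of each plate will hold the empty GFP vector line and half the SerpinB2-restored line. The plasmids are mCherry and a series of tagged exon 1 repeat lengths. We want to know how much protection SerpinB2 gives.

Ordinarily I would set each line's mCherry wells to 100%, but here that would define dying cells as healthy. The mCherry plasmid is toxic to the empty-vector knockout and tolerated by the restored line. The shortest repeat is no refuge, because normal exon 1 harms SerpinB2 knockouts about as much as expanded exon 1. Either denominator would cancel shared damage and the protection I am meant to measure. Swapping a cytometer for a microscope leaves that arithmetic intact.

So the essential change is to the plate map: both halves get reagent-only wells. I'll scale the transfection down from 200 ng per well of a 6-well plate, keeping DNA equal across constructs.

At 48 hours I'll add the dyes without washing and let detached cells settle. If the images still miss floaters, I'll collect and count those separately and add them in. Viability will be dye-excluding cells over all cells. I can't restrict it to mCherry-positive cells, because my baseline has none. That channel will instead help me confirm that the lines transfect similarly, and well enough that bystanders won't swamp a loss.

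Next I'll divide every well's viability by the mean of its own line's reagent-only wells on that plate. I'll inspect mCherry and the normal repeat first, then compare lines for each plasmid.

Poor protein quality control might explain the sensitivity, though so might the incoming DNA. If we want to follow that up, I'll add an equal dose of matched promoterless plasmid of the same purity. Should it prove harmless while mCherry kills, I'll try lowering expression. Should both kill, I'll measure expression toxicity against it.

For the protection figure, I'll set the software's reference to reagent-only wells, line by line, and give mCherry its own bar.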